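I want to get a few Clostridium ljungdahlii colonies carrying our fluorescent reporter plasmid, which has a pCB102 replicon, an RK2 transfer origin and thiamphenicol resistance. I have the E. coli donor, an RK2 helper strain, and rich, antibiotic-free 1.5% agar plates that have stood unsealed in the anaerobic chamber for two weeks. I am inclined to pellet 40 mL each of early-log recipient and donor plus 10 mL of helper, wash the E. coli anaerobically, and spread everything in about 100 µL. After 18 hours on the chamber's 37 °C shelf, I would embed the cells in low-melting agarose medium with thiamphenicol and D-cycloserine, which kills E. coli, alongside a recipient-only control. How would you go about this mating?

Colonies in the selective agarose should be clostridia that received the plasmid and can maintain it. Could anything else grow? The donor carries thiamphenicol resistance, but D-cycloserine counters it, and the recipient-only control will reveal spontaneous resistance or weak selection. The pCB102 replicon functions in C. ljungdahlii, so I have little concern about maintenance under selection.

Will the cells be held together well enough for transfer? The helper plasmid must first enter the donor, which then mobilises the reporter into the recipient. RK2 works best among packed cells on a solid surface, and a lingering liquid film would let them drift apart. Plates left unsealed for two weeks will have lost water, but is that harmful? Even losing a quarter would only take 1.5% agar to 2% and concentrate the nutrients by a third. Such a surface should readily absorb 100 µL and leave a dense paste, still supplied with moisture from below. That favours mating, and 18 hours at 37 °C allows time for both transfers.

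Might oxygen kill the recipient first? Two weeks in the chamber is ample for it to leave the agar and plastic, and washing the E. coli anaerobically removes the other obvious source, along with carried-over antibiotics. Low-melting agarose then allows embedding at a temperature the cells tolerate.

What about restriction of the incoming DNA? It may well lower the yield, although conjugation delivers a single strand, which is initially a poor substrate for most restriction enzymes. At several tens of millions of cells per millilitre, 40 mL supplies roughly a billion recipients or more. Even one success per hundred million would give about ten colonies. I cannot predict the actual frequency, but the goal tolerates very inefficient transfer.

I would do the mating just as you describe, using those plates, the concentrated mixture and the embedded selection with its recipient-only control. For obtaining a few plasmid-carrying colonies, I think your chances are good.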